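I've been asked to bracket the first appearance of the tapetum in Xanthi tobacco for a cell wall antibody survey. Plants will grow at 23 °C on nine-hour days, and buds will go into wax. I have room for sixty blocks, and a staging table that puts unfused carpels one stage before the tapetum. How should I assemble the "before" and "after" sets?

Any shortcut here means dating one tissue from another. That only works if the visible tissue changes when the hidden one does, because a lingering feature lumps earlier and later specimens together. If open carpels defined my "before" set, it would include anthers already past the event, and a real change in wall labelling could be blurred or missed.

These carpels close too slowly for the job: the inner tapetum is there about two days ahead of fusion. I'll embed whole buds, concentrating on those between the first arching of the carpels and the near meeting of their tips. From each I'll stain a few sections to measure the pistil and score fusion and the two tapetal layers separately. Then I'll order the blocks by pistil length and divide them where the inner tapetum actually appears, which should be by about 0.6 mm.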